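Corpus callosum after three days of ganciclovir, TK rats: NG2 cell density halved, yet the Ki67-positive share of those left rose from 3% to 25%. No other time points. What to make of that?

Most likely the ablation is working and the survivors are responding to it. NG2 cells hold their density tightly, and losing neighbours pushes the remainder into cycle. The rise is also more than a shrinking denominator: for every 100 original cells you had 3 that were Ki67-positive, and you now have about 12 among the remaining 50, a fourfold increase in absolute terms.

That doesn't yet show they are repopulating. Ganciclovir kills TK-expressing cells as they replicate DNA, and damaged cells can stall in cycle while staying Ki67-positive. Some of that 25% may therefore be about to die, and recruitment into cycle could deepen the ablation as treatment continues. With continuous high-dose ventricular infusion, this feedback can remove nearly all hippocampal NG2 cells in about two days, despite their low resting division rate. That doesn't hold in every setup and may not apply to callosum or systemic dosing, so check it with a time course. Alternatively, the dividing cells may be escaping through low TK expression or poor drug exposure. One time point can't tell you whether density is still falling or already recovering.

First confirm their identity with Olig2 or Sox10, since pericytes and activated macrophages or microglia can also carry NG2, especially near a cannula track. Then use spare sections for γH2AX, cleaved caspase-3, phospho-histone H3 and, if possible, TK. Widespread γH2AX with few mitoses would favour arrest, whereas normal mitoses and closely spaced daughter pairs would favour real division. Little caspase staining wouldn't exclude death, as dying cells are cleared quickly. If delivery was local, see whether the cycling cells cluster far from the source, which would suggest insufficient exposure.

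For the next cohort, I would compare days one and three with about day seven of continued drug, and add a group stopped at day three and collected four to seven days later, with ganciclovir-treated wild-type controls. Give the withdrawal group EdU after stopping. Rising density with labelled cells would demonstrate repopulation, while a further fall on continued drug would show that the recruited cells remain vulnerable.

For now, I would report partial depletion with increased cell-cycle entry among survivors. If you need an NG2-depleted window, three days is probably too short at your current exposure, so check dose and continuity of delivery as well as trying longer. Expect a quick rebound from partial depletion after withdrawal.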